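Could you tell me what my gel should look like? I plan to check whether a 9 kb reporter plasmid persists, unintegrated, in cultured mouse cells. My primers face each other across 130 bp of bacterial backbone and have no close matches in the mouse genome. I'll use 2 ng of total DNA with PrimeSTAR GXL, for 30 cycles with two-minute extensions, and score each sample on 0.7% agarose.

Stray priming on mouse DNA is the usual concern, but your primers have no close matches there. I would think instead about the template having no ends. On a closed loop, a strand can pass the opposite primer's site, travel all the way round and reach that site again, so one pair defines two possible products. Most of us assume that the shorter will crowd out the longer, and would therefore score a high band as contamination or a rearranged plasmid. Here that could make you discard good samples.

With GXL and this spacing on an 8-11 kb circle, both products appear, for reasons nobody has established. Expect 130 bp and about 9.13 kb, the whole plasmid plus your amplicon. The long one forms only slightly less efficiently than it would with outward-facing primers, and carries an internal copy of each primer site.

Run purified plasmid and untransfected cell DNA alongside, and photograph the whole lane before the small band runs off. Score the two-band pattern as an ordinary positive. Don't cite it as proof that the plasmid is still free, though, because tandem integrated copies give it too.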